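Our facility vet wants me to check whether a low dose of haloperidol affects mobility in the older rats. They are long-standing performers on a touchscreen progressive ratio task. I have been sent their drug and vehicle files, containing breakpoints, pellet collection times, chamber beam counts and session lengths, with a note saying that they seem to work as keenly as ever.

Above all, I must assess spontaneous movement separately from task performance. I will divide front and rear beam counts by session minutes and compare each rat's drug rates with its vehicle rates. A dopamine antagonist can reduce roaming while sparing well-rehearsed, cued actions, including pellet collection, so keen work cannot establish normal mobility. If both rates fall, I will tell the vet that activity is reduced, however good the scores look. The evidence for this pattern is thin and comes from mice, so I need to check it in these rats.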